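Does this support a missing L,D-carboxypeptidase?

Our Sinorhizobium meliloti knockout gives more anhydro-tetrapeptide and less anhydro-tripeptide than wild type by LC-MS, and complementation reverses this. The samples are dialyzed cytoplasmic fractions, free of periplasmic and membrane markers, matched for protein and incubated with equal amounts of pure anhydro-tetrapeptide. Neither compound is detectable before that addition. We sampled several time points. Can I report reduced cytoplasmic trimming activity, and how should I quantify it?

Best answer: Yes. This shift is ambiguous when the fragments come from each strain's own wall, because losing a periplasmic L,D-transpeptidase changes what turnover supplies. You gave clean cytoplasmic fractions identical substrate, so wall composition cannot explain your difference, and the ordinary substrate-to-product reading holds.

Calibrate both peaks against standards, plot tripeptide formed against time, and divide the initial slope by the amount of protein. Check that tetrapeptide consumption roughly matches product formation. Then report the specific activities of all three strains as evidence that the knockout has reduced cytoplasmic L,D-carboxypeptidase activity.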